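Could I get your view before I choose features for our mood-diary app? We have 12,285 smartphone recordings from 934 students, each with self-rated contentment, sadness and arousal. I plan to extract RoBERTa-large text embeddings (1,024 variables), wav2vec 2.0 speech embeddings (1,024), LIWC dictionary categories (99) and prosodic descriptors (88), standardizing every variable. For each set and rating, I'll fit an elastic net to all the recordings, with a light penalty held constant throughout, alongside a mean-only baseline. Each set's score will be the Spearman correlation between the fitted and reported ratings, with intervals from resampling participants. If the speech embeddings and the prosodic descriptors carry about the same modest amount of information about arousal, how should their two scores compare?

What matters most here is that each model is scored on the recordings used to fit it. With a light penalty, each additional variable absorbs some noise, and that counts as apparent accuracy. Having more variables would give no automatic advantage on held-out data, but it does here.

For a nearly unpenalized fit, the share of otherwise unexplained variance captured by chance is roughly the number of variables divided by the number of observations. That is about 8% for the speech embeddings and 0.7% for prosody, giving correlations near 0.29 and 0.08 even with no real signal. Shrinkage and correlated features will reduce this, but a light penalty is unlikely to remove a gap comparable to the signal you want to measure.

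Repeated recordings probably widen the gap, because speech embeddings encode speaker identity and can partly learn each student's usual rating. Resampling participants only puts intervals around the inflated scores, and the mean-only baseline does not measure overfitting.

Expect the embeddings to score clearly higher despite carrying equal information. As a rough guide, a true correlation of 0.20 could appear as 0.35 for embeddings and 0.22 for prosody, while a true 0.30 could appear as 0.41 and 0.31. Before choosing features, use cross-validation with whole students held out, standardizing and tuning each set's penalty within the training folds. The held-out scores should then be similar, with prosody possibly slightly ahead because it has fewer coefficients to estimate.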